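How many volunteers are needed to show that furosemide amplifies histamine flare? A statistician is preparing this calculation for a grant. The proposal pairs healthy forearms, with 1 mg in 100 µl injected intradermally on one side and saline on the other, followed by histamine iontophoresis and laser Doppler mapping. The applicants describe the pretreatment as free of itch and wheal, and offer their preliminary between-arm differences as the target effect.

Each map records injection and histamine together. A symptomless saline injection contributes roughly 3 cm², which furosemide approximately doubles. Hence, if areas add, the challenged difference X equals amplification plus an injection-only difference B of 3–4 cm². Powering on X could merely detect B.

It follows that the target is X − B. Pilot both injections with and without histamine, calculate X − B per person, and size the study from its standard deviation and the smallest worthwhile amplification. Additivity is only approximate, and published findings vary, so confirm B locally.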